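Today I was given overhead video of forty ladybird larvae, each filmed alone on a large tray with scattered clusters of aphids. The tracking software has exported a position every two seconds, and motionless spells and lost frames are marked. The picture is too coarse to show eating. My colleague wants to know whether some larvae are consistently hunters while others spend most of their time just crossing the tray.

These coordinates come from a larva switching among ways of walking. It may turn tightly among aphids, loop loosely around a cluster, or stride away. A pooled hidden Markov model with only search and transit has to split those loops between its states. A larva that favours wide loops could then look uninterested in hunting, even with a cleanly converged fit.

I'll fix the marked intervals as known states and fit pooled models with two and three movement states. Each gets gamma step lengths, zero-mean wrapped Cauchy turns and about 25 random starts. Increasing step length and straightness will identify focused search, broad search and transit.

BIC tends to reward extra states, so the plotted paths matter most. Do loops formerly called transit become broad search, leaving only quick, straight crossings? I'll also check whether larvae enter and leave focused search through broad search. If the third state makes no coherent pattern, I'll keep two.

Otherwise, I'll report focused, broad and total search per larva, and see whether the supposed hunters still stand out. Broad search might include slow travel, so confirming feeding needs close-up video.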